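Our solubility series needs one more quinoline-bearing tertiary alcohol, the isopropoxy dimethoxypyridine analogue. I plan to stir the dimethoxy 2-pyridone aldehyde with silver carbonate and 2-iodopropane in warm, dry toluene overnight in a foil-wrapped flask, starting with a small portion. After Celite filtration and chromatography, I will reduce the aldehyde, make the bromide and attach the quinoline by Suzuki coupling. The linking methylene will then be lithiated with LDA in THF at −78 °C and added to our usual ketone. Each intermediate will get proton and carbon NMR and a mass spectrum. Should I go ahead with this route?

The step that decides whether I get the right compound is the first, since a 2-pyridone can alkylate on nitrogen or oxygen. A silver salt, a nonpolar solvent and a secondary halide all favour oxygen, so I am fairly confident of the ether. The isomers have the same mass, but my routine carbon spectrum will separate them, with an O-isopropyl methine near 69 ppm and an N-isopropyl methine nearer 50 ppm. The wrong one is unlikely to travel through the route unnoticed.

Some 2-iodopropane could be lost to elimination, and the heterogeneous reaction may be slow. Either would leave recoverable pyridone, which the small first portion will reveal cheaply. The aldehyde should tolerate these conditions, as dry toluene and silver carbonate offer little opportunity to oxidize it.

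Making the bromide carries some risk of acid cleaving the isopropyl ether, but that generally takes harsher treatment than a cold bromination and prompt workup. Self-alkylation should be slow because the neighbouring alkoxy substitution leaves the ring nitrogen hindered and weakly nucleophilic. The resulting benzylic-type bromide ought to be a good Suzuki partner.

The final addition is where I expect the lowest yield. The alkoxy groups could direct ring lithiation, but the methylene between two heteroaryl rings should be considerably more acidic. Ketone enolization, reversal on warming and diastereomer formation are features of the whole series, and I see no reason for one isopropoxy group to make them much worse. A modest yield will still supply a solubility measurement.

I will go ahead with the route as written, bringing the rest of the pyridone through once the small portion gives the expected spectra.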